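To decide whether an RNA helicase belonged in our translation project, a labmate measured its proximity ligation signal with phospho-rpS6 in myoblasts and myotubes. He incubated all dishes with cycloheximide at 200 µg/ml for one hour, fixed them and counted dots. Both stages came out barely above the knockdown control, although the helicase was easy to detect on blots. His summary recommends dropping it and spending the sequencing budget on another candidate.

Dropping the helicase now could discard exactly the kind of protein the project seeks, one that associates with ribosomes only during active translation. Strong, prolonged cycloheximide can remove much of that signal even while ribosomes remain on mRNA. It can also induce eIF2α phosphorylation, which marks initiation arrest. In effect, he may have run only a disruption control.

At each stage, he should compare vehicle with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. His original treatment and puromycin belong in two further arms. Parallel blots should cover the helicase and phosphorylated and total eIF2α and rpS6.

Using knockdown counts as background, he can calculate (treated − background)/(vehicle − background). The mild arm is usable if this is near one and eIF2α phosphorylation is unchanged. Clear vehicle signal that falls in both disruption arms would favor keeping the helicase. If vehicle also sits at background, the ratio is meaningless and his recommendation gains support. The loss is documented for just one protein, so the repeat should decide.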